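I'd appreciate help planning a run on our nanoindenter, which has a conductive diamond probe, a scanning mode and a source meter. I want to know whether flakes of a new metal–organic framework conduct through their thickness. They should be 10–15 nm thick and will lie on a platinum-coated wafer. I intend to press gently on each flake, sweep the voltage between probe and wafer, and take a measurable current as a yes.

Add an insulating flake of similar thickness, such as mica, before you interpret anything. Your geometry is essentially that of conductive AFM, where some setups confuse insulators with conductors until the tip is about 20 nm off the substrate. I am inclined to blame stray current between tip and substrate, and I think an indenter could suffer likewise. Some AFM labs have no such trouble even at a few nanometres, so your instrument needs its own test.

Use one probe, load and wafer throughout, and confirm conduction on bare platinum at both ends of the run. Record the loaded probe's height above the platinum for each sweep. If mica shows only noise at your sample's height, this artefact is unlikely there.

Otherwise, measure mica and graphite from your flakes' thickness upwards, and plot each sweep's slope around zero volts against height. Find where mica settles into the noise while graphite remains high. Accept a yes only above that height. If your flakes are thinner, mark them unresolved and prepare thicker, continuous crystals for supporting evidence.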